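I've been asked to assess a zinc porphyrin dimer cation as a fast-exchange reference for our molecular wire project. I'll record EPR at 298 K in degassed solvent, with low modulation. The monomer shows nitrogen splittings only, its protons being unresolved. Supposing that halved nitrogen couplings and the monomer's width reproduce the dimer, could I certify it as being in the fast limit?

That verdict would rest on an input I had borrowed and never tested. A wrong input can give a lovely curve while shifting the answer. A voltage dye calibrated with overstated ion permeabilities fits smoothly, for instance, but comes out too sensitive.

My input is the width. Hopping should shrink its proton contribution by up to √2, while a finite rate adds broadening. The two probably can cancel, so I might certify a dimer that hops at only tens of megahertz.

A match would therefore show neither the fast limit nor negligible protons, and nitrogen-only exchange simulations could still fail. I need frozen-solution proton ENDOR of the dimer and a linker-bearing monomer. If they agree, I'll exchange the largest isotropic couplings together with nitrogen. I'll refit the monomer's residual width using that model at negligible exchange, fix it, and fit the dimer's rate before deciding whether it qualifies.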